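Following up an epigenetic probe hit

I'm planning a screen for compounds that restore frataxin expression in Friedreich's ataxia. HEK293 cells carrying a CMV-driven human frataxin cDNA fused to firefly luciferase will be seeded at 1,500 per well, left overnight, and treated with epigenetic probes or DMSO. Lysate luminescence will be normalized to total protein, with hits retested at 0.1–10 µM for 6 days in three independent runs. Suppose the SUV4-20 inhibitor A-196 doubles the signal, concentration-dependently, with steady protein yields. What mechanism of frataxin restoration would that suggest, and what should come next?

I need to ask what a frataxin reactivation screen relies on. In Friedreich's ataxia, an expanded GAA repeat in intron 1 impedes transcription and promotes repressive chromatin at the FXN locus. A reporter can reveal relief of that silencing if it carries the repeat in a suitable genomic context. This construct is a cDNA, so it has no intron 1 and no repeat, and CMV replaces the FXN promoter. The defect I want to reverse is absent from the thing being measured.

So why would A-196 double the signal? Inhibiting SUV4-20 lowers H4K20 di- and trimethylation, and integrated CMV transgenes are often partly silenced and responsive to chromatin drugs. Derepression of the promoter or its integration site could easily give twofold, with a clean concentration response in every run. Steady protein yields argue against gross toxicity, but don't distinguish this from anything specific to frataxin.

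I also wonder about the fusion itself. Some compounds bind and stabilise firefly luciferase, increasing its accumulation over days. That can reach the required size, although I have no particular reason to suspect A-196 of it, so I rank it below a transgene effect.

I would therefore infer no mechanism of frataxin restoration from this result. It most likely reflects increased CMV transgene expression, and says essentially nothing for or against A-196 acting at the diseased locus. I would test CMV-luciferase without frataxin, ideally at the same integration site, expecting it to rise too. The decisive experiment is six days of treatment in patient-derived cells alongside unaffected or repeat-corrected controls, measuring endogenous FXN mRNA and mature protein. If those rise, an inactive analogue, SUV4-20 knockdown and H4K20 methylation at FXN would test the mechanism. Before screening, I would switch to a genomic FXN reporter carrying the expansion, paired with a normal-repeat version.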